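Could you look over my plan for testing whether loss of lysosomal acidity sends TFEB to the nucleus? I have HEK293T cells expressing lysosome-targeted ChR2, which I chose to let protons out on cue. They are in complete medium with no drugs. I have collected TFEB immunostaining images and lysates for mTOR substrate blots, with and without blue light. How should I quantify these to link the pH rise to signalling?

Establish which way the pH moved before you quantify anything. Although ChR2 conducts protons, it initially acidifies HEK293T lysosomes while V-ATPase is running. It still inhibits mTOR and drives TFEB into the nucleus, so neither response would demonstrate lost acidity.

Load sister dishes with 10 µg/ml pHrodo Red dextran for six hours, chase for one, and stimulate at 488 nm. Plot background-subtracted fluorescence over its prestimulation value. Brightening within about two and a half minutes means acidification. Repeat with bafilomycin A1, where a reversal implicates the pump.

To raise pH without drugs, switch to the chloride pump NpHR3.0, targeted to lysosomes and tagged with mCherry. Stimulate at 594 nm and confirm that lysosomal pHluorin brightens over one to three minutes while illuminated cells with only the tag and reporter stay flat.

Then score nuclear-to-cytoplasmic TFEB and run your blots. Whether NpHR3.0 moves TFEB is not established, nor is the duration of the shift, so check pH at your harvest time. Voltage and other ions may also contribute to any response.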